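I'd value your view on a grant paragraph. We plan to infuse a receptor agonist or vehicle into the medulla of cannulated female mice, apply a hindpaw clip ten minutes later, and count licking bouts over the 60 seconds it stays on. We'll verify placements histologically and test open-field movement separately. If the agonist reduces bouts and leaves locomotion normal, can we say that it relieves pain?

Your inference rests on the disappearance of one response, without a record of what takes its place. During a brief trial, responses compete for the animal's time, and one can be lost simply because a stronger one dominates. Normal locomotion doesn't exclude that.

For a clipped paw, the unrecorded response is shaking. Driving pain-promoting brainstem neurons can reduce licking bouts, probably because shaking intrudes, and silencing the same neurons reduces them too. The evidence is slim, and your agonist may act differently, but your proposed result could describe a drug that makes pain worse.

I would write that reduced licking is ambiguous until shaking has been examined, and commit to three outcomes: seconds of shaking during the pinch, licking during the pinch, and licking over roughly five minutes after release. Include a baseline after infusion to check that the drug alone provokes neither behavior. If both behaviors fall, nothing replaces them and movement is intact, you can claim relief. If the mice shake more and are still licking after controls have stopped, report a heightened response.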